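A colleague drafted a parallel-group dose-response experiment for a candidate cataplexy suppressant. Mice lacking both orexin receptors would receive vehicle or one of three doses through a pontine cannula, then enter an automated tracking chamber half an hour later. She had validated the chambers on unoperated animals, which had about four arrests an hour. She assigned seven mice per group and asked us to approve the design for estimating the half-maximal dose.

Most people would first halve the baseline to allow for surgery. That can still be tenfold too high, because pontine cannulation with a recent infusion can eliminate roughly 95% of arrests, unlike intraperitoneal saline. She should assume 0.2 arrests an hour in controls. All four groups would sit near zero, leaving no falling curve to fit, although a large rise could show.

This estimate has limited support, so she should first run implanted, vehicle-infused mice through the chambers. The dose series should wait until a piloted procedure leaves enough arrests to suppress.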